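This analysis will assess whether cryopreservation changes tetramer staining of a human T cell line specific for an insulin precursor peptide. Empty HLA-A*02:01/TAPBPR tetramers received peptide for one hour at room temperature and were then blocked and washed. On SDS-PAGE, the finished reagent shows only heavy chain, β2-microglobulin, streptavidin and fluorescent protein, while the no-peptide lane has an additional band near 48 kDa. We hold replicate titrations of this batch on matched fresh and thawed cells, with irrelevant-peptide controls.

We will analyse the titrations as collected. Retained TAPBPR can inflate the half-maximal staining concentration (EC50) about 2.5-fold when slow-loading H-2Dd receives peptide for just an hour. Washing cannot correct that, so such reagents need overnight loading at 4 °C with tenfold excess peptide and a gel check. Our allele can release TAPBPR within the hour, and the missing band shows that it did.

We will therefore subtract control fluorescence, fit concentration-response curves and compare paired log EC50 values, reporting the thawed-to-fresh ratio with its 95% confidence interval.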